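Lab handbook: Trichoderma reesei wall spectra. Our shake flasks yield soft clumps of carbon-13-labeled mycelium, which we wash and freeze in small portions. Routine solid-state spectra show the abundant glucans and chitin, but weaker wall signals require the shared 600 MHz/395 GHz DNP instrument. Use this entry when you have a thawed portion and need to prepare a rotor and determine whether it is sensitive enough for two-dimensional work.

Step 3 matters most. Although the clumps look porous, stirring or soaking them can produce no enhancement at all.

1. Make up 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume) on the day. The biradical supplies polarization, and the solvent forms a glass on cooling.

2. Combine 50 µL with about 5 mg of washed, moist mycelium in a small mortar. The solution must be present while you work the material.

3. Grind thoroughly for 10–15 minutes, using a timer. The wall is dense and partly hydrophobic, and the radical probably needs mechanical help to approach its polymers. Neither a quick knead nor a longer soak replaces this step. Missing a 30-fold enhancement costs about 900-fold in acquisition time.

4. Transfer about 3 mg into a 3.2 mm sapphire rotor and cool it to about 100 K. Keep the paste wet so that the wall stays hydrated.

5. Collect matched carbon cross-polarization spectra with and without microwaves, and calculate ε = I(on)/I(off). Read the anomeric peaks at 99–105 ppm, because glycerol can be polarized while the wall is not.

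6. Determine the buildup time on those peaks. A value of 3–5 seconds with ε around 30 indicates well-distributed radical.

7. Resolve poor enhancement before queuing long experiments. Slow wall buildup or strongly enhanced solvent points to inadequate penetration, so grind again. If even the solvent shows no gain, examine the radical stock and microwave source.

The duration and targets have little testing behind them, so log your own values for each strain. Freshly harvested cells might reduce the radical more than frozen, extensively washed ones. Address that with thorough washing and a cold mortar before cutting the grinding time. When conclusions depend on native structure, check that conventional spectra agree before and after grinding.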